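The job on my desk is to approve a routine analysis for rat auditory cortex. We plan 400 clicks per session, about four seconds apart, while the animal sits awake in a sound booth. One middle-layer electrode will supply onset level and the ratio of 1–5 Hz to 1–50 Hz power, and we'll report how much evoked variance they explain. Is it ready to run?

One setting here was inherited from another kind of preparation. A definition that separates states well in one regime can lump them together in the next, making an orderly system look erratic.

The 5 Hz limit comes from anesthesia. In awake mouse barrel cortex it may forfeit about a third of the predictable variance, probably because waking states differ at faster frequencies too. I suspect that we would also underreport, though I can't assume so for rat auditory cortex.

The recording can proceed, but the numerator band should become a fitted parameter. For each session I'll withhold 30% of trials, then cross-validate five-fold on the others, with lower limits starting at 1 Hz and upper limits spanning 5 to at least 40 Hz. If my suspicion is right, the chosen band should beat 1–5 Hz on the withheld trials by more than two resampling standard errors. I'll report both scores with their bands.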